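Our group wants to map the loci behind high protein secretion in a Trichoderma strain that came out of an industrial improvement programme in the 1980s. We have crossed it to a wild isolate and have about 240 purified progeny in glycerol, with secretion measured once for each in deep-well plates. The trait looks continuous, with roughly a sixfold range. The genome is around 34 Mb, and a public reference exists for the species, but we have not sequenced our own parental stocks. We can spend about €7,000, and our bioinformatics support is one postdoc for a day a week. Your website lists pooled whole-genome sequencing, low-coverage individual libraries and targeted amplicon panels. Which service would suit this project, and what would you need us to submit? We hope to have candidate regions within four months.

I would choose low-coverage individual libraries for all 240 progeny, plus deep sequencing of both parents. Your trait probably involves several loci, and individual genotypes let you estimate their effects and reanalyse as the phenotypes improve. For haploid progeny, 1 to 2× is enough, or roughly 8 to 16 Gb altogether. Sequence the parents to about 50×, since your stocks will differ from the reference.

Library preparation will dominate the cost, so ask us for a quote against about €5,500, or €23 per progeny with the parents absorbed, keeping the rest for extraction and validation.

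Please plan to submit the following, confirming DNA amounts with the quote:

- For each progeny, send about 200 ng of RNase-treated DNA at 10 to 20 ng/µl, measured fluorometrically, in 96-well plates with one blank each.
- For each parent, send about 1 µg from the stock actually crossed. Extra high molecular weight DNA would allow outside long-read sequencing, as mutagenised strains often carry translocations that confuse maps.
- Include a plate map, the species and reference version, and secretion values with their assay plate and batch.

Your weakest point is the single secretion measurement. While sequencing runs, repeat it in two or three independent cultures, with randomised positions, both parents on every plate and a biomass estimate. Send a dozen trial DNA preps first, because fungal polysaccharides can inhibit library preparation.

Pooled sequencing is the fallback if the quote is too high or analysis time shrinks. Use the top and bottom 35 to 40 progeny after retesting, with equal DNA from each and about 80× per pool, accepting that you will mainly find large effects. Compare the pools with each other rather than with 50%, since surviving progeny of a mutagenised parent can have skewed allele frequencies regardless of secretion. Amplicon panels are best saved for narrowing regions afterwards.

Four months is realistic, with one for DNA, up to two for sequencing and retesting, and one for mapping in R/qtl. Request called genotypes in the quote to spare your postdoc, and expect regions containing tens of genes or more.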